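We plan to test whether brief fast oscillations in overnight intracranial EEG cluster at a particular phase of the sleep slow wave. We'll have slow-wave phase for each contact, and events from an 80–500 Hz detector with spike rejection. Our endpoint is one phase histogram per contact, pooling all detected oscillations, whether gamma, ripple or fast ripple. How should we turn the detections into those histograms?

Picking out short events with a filter raises the question of what else gets in. Their spectra are wide, so strong bursts below the cutoff can be detected, and some of yours may well peak under 80 Hz. In a study of ripple rates, those would be misnamed and inflate the result.

The damage comes through the label, however, and your endpoint uses none. A 65 Hz burst is an eligible event, and falls in the same phase bin whatever it is called.

Work straight from the detection trace. Time each event at the maximum of its Hilbert envelope, look up the slow-wave phase at that instant, and bin all accepted events for each contact.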